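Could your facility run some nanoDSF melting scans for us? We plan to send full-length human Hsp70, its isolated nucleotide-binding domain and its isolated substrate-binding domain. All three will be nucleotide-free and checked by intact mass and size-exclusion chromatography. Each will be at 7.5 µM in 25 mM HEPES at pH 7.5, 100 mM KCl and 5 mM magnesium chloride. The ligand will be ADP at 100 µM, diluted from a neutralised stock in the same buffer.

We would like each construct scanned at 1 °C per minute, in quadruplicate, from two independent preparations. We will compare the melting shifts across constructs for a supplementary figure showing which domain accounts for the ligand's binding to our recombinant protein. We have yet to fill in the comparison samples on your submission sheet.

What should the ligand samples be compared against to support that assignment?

ADP at 100 µM is about thirteen times your protein concentration, so binding will barely deplete it. It is also well above the micromolar or tighter dissociation constant I would expect for Hsp70 with magnesium and potassium present. Affinity will change on heating, but I still expect clear stabilisation of the nucleotide-binding domain, especially as you are starting without bound nucleotide.

I wondered whether ADP could shift the curves without binding. It absorbs some of the 280 nm excitation light, but across a capillary about half a millimetre wide the loss should be only a few percent, and that largely cancels in the emission ratio. It can tie up at most 2% of your magnesium and adds almost nothing to the ionic strength beside 100 mM KCl. Your neutralised stock in matching buffer removes the concern about pH or solvent. HEPES will drift in pH as it warms, but equally with and without ADP. None of this calls for an extra control compound.

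The constructs will have different starting stabilities and fluorescence signals, so each needs its own reference. Human Hsp70 has a tryptophan in the nucleotide-binding domain and another in the substrate-binding lid, so both domains should be readable if your fragment includes the lid. The full-length protein will probably show more than one transition, and I would follow each separately. Shift sizes also depend on unfolding enthalpy and domain contacts, so they need not match between constructs and should not be read as relative affinities.

An unchanged substrate-binding domain would not exclude binding on its own. Alongside stabilisation of both the isolated nucleotide-binding domain and the corresponding full-length transition, though, it would make me confident in your assignment.

Please enter each construct without ADP as its own comparison, from the same preparation at 7.5 µM, with an equal volume of buffer replacing the ligand stock. With your quadruplicates and two preparations, that makes 48 capillaries, and we can go ahead with each pair in the same run.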